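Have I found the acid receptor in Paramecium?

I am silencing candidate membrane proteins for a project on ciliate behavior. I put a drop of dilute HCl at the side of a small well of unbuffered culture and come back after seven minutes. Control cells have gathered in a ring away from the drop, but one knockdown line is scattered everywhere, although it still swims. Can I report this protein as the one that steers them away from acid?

You could end up labeling cells acid-blind when they avoid it perfectly well. Your drop may acidify the whole well, so scattering could reflect minutes spent at low pH. Rescue or salt controls would miss that. Use a fine needle to sustain a tiny acid source, confirm that bulk pH is unchanged, and film the first seconds, comparing how fast each line clears the tip. Silence candidates together too, as one may cover for another. The evidence for this problem is bacterial, so run both assays on your ciliates before naming a receptor.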